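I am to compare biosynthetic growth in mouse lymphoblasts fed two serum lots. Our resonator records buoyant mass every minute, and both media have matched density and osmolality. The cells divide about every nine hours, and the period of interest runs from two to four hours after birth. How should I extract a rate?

The obvious worry is that different fluids give different buoyancy, but the densities match.

I would still be naming a total after one ingredient, which misleads when something else adds to it. Virologists meet this when a structural protein pellets without forming particles, probably because it is shed on membrane scraps. In cell weighing, swelling after mitotic entry can steepen the slope, possibly through ion uptake, and pass for biosynthesis.

That requires the window to include early mitosis. Mine starts well after the previous division and ends about five hours before the next, so there is no mitotic swelling to count.

I will fit mass against time over those two hours, divide each slope by the cell's mean mass, and compare the lots as net growth rates. No swelling inhibitor is needed.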